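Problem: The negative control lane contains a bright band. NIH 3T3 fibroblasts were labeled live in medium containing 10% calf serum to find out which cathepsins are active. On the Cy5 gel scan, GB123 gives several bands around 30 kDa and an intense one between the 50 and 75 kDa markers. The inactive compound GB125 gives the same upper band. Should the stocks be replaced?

This pattern arises when albumin from the medium picks up probe and is carried into the lysate. Non-quenched Cy5 probes can associate with albumin even when they lack a warhead, and SDS does not strip the signal away. A strong 66 kDa band in both lanes is thus expected and is no reason by itself to reorder reagents.

1. Pretreat fresh wells for one hour with 50 µM JPM-OEt or 0.1% DMSO.
2. Add GB123 or GB125 at 1 µM for four hours, keeping one well free of probe.
3. Scan the entire gel. The inhibitor should remove most of the 24–35 kDa signal and spare the upper band.
4. Measure only the inhibitor-sensitive bands that are missing with GB125. If GB125 labels anything of cathepsin size, investigate before scoring it.

Quenched GB119 labels albumin only weakly and may give a cleaner gel, but it can miss cathepsin B. Why the albumin signal survives is unknown. Running probe incubated with cell-free complete medium is a sensible, though unvalidated, check of its source.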